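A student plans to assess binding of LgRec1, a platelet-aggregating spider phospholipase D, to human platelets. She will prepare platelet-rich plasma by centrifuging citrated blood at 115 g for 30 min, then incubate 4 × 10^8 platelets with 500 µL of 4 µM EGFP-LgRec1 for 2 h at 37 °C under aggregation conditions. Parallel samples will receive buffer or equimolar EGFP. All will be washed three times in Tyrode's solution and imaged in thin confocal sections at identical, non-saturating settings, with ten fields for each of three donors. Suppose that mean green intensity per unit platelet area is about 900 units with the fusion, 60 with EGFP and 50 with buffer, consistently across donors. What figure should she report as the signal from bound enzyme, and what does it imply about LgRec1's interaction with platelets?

The buffer sample sets autofluorescence at 50 units, and free EGFP adds only 10 more. Subtracting the EGFP control removes both contributions, giving 900 − 60 = 840 units. Thin sections and normalisation to platelet area keep aggregates from appearing brighter simply because they are larger.

Might the enzyme alter the membrane so that the tag sticks instead? The EGFP control does not reproduce that altered membrane, but retention of the tag would have to rise roughly 85-fold to explain the result. EGFP is a highly soluble protein with little affinity for lipids, and three washes should remove most loosely held material. The tag is also covalently joined to an enzyme that must contact the membrane to reach its substrate, so binding through LgRec1 is much the more plausible explanation.

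She should report about 840 units per unit platelet area, with the variation among the three donors. This indicates that LgRec1 binds human platelets and remains associated through washing, consistent with a direct action on them during aggregation.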